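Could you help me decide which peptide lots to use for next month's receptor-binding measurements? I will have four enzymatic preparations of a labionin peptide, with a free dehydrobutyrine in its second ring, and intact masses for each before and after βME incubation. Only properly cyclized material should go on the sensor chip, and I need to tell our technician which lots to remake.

Don't remake a lot just because it adds βME. In at least one scaffold, dehydrobutyrine within a labionin reacts under mild conditions even though its linear counterpart doesn't, so check your lots by structure. Give a fresh aliquot of each iodoacetamide, and look for the 57.02 Da gain that marks free cysteine. Then hydrolyze, derivatize and run LC-MS to distinguish labionin from the equally heavy lanthionine plus dehydroalanine. Remake lots with free cysteine or the wrong ring, and use untreated material from those that pass both tests.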